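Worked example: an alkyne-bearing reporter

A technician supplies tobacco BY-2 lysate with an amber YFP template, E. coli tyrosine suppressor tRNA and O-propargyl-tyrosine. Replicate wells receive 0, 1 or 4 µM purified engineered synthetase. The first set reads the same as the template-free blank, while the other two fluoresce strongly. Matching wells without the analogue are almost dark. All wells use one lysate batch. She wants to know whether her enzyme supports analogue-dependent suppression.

Most people would compare fluorescence with and without the analogue, and here they would be right. That comparison misleads when the lysate charges the suppressor tRNA itself, as BY-2 apparently does with 4-azido-phenylalanine. An enzyme therefore earns credit only by raising the signal above an otherwise identical reaction without it. The technician's 0 µM wells contain both analogue and tRNA, yet read at background, so host charging contributes nothing measurable. She can subtract the blank, make the usual comparison and conclude that her enzyme drives suppression under these conditions.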